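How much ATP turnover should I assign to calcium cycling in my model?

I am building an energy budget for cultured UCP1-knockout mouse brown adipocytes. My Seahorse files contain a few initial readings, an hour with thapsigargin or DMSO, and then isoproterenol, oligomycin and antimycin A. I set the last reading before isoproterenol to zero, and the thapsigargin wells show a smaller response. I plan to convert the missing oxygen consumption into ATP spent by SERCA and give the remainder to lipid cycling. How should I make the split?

Best answer: First check that any oxygen consumption is missing. Thapsigargin can lift resting respiration while leaving the stimulated peak where it was. Zeroing after the drug subtracts that lift from the response, and your model would book it as SERCA activity.

Your initial readings let you fix this.

1. Undo the zeroing and plot the complete traces.
2. For each group, find the mean rate before any injection (B), just before isoproterenol (D), and at the peak (P).
3. Compare D − B, P − B and P − D between groups.
4. Calculate the sensitive fraction as 1 − (P − B)drug / (P − B)vehicle.
5. If only P − D is reduced, these data support no allocation to SERCA. If P − B also falls, a contribution is plausible once you exclude toxicity.

Subtracting thapsigargin-only wells would bring the error back, because that assumes the drug and agonist effects add together.

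For a confirming plate, use medium with glucose and 2% fatty-acid-free albumin. Record untreated respiration, inject 5 μM thapsigargin or vehicle, and read every six minutes for about an hour. Add 100 nM isoproterenol and follow it through the peak. Finish with oligomycin, which tests whether the response is ATP-linked, and then antimycin A.

Before fixing a model parameter, check respiratory headroom with FCCP in parallel wells, since a ceiling could make the peaks match. Compensation or drug binding to albumin could also hide a contribution, so cross-check with SERCA2 knockdown and 20 μM BAPTA-AM.

Measure the lipid share directly too. Blocking ATGL and HSL together is a useful positive control and should remove most of the response, while blocking DGAT1 or acyl-CoA synthetase should remove about half. Expect a SERCA share near zero in these cells, although the evidence is limited and your own checks should decide the value.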